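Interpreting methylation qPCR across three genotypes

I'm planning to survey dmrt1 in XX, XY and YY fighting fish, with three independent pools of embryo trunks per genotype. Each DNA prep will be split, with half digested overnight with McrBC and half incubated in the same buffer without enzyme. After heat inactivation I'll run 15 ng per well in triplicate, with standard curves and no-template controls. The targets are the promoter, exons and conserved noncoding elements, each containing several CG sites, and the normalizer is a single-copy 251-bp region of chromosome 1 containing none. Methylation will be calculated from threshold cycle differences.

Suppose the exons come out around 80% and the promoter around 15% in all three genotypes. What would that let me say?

Let's turn the percentages back into what we measure. With efficient PCR, 80% template loss is a delay of about 2.3 cycles, while 15% is only 0.23 cycles. For a genome of roughly 450 Mb, 15 ng supplies about 30,000 copies, so template is plentiful. Against typical scatter of 0.1 to 0.2 cycles, the exon signal is strong and the promoter is close to zero.

Could we be losing the normalizer too? McrBC needs methylcytosines preceded by a purine and usually cuts about 30 bases from one of them. A 251-bp region without CG is therefore largely protected, although a methylated site just outside could expose an end. If we lost 10% of the reference, the true values would be about 82% and 24%. To make a truly half-cut promoter read 15%, we would need to lose about 40%, a shift of three quarters of a cycle. That is unlikely and would show in the raw reference cycles of the matched halves, as would substantial inhibition.

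Next, does anything run out or saturate? McrBC needs GTP and may stop working well before morning, but the exon loss shows that digestion was substantial. Incomplete cutting would make 80% an underestimate without explaining the promoter's survival in the same tube. Meanwhile, a suitable pair of methylated sites can destroy a template, so we are counting cleavable molecules, and moderately and densely methylated copies can look alike.

We can say that dmrt1 in embryo trunks has commonly methylated exons and a largely unmethylated promoter, a familiar vertebrate pattern, with no large genotype difference detectable at those regions. The percentages describe molecules cut, not the fraction of CG sites methylated. They do not establish expression or exclude differences at individual sites, at later stages or in the small gonadal fraction of a trunk.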